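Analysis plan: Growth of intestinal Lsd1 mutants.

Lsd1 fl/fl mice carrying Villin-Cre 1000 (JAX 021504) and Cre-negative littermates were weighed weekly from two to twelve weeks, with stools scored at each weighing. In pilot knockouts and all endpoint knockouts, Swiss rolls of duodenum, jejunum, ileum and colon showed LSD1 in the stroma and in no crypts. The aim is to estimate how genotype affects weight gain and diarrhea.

Whole-animal effects can apparently be hidden when a driver such as Tg(Vil1-cre)20Syr leaves patches of normal epithelium. Results vary across laboratories, so deletion needs checking locally. Here the stains already show complete loss in every segment, and the standard comparison can proceed.

We will fit weight with a mixed model containing genotype, age, their interaction and sex, with random effects for mouse and litter. We will also compare the proportions developing diarrhea. Estimates and confidence intervals will be reported as effects of complete epithelial deletion, with no further breeding.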